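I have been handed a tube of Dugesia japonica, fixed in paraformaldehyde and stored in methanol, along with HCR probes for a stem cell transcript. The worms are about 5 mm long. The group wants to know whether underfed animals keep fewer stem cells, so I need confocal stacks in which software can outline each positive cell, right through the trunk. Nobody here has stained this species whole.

I need deep cells to be both labeled and bright. Proteinase K mainly helps with the first, and SDS with neither. So after rehydrating and bleaching, I will give the worms 30 minutes in DEEP-Clear S1 at 37°C. In Schmidtea it markedly improves both, and digestion adds nothing to it.

After rinsing in SSCT and prehybridizing, I will apply 10 nM probes for two hours at 37°C. The four 30-minute probe washes will stay at room temperature, which should give about triple the signal of 37°C washes. Then come overnight amplification with 60 nM of each hairpin, washing, post-fixation, quenching and a last wash. I will mount in ProLong Glass, since Scale S4 wipes out the fluorescence.

This advice rests on one laboratory's work in smaller worms of another species. I will therefore stain digested and untreated worms alongside, inspect single deep planes, and plot cell intensity against depth at fixed settings. Irradiated and no-probe animals will test the gentler washes, and deep hand counts will test the software.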